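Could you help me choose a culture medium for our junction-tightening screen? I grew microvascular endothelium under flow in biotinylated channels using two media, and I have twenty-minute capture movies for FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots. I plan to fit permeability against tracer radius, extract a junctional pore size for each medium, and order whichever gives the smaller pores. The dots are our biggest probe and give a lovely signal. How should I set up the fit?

Fit only the two proteins. A pore model assumes that every probe uses the same openings, and your dots probably go through the cells themselves. Their resting apparent permeability can be about fourfold that of avidin despite their size. Including them would inflate the fitted pores and could select the wrong medium.

First, lay your movies over cell outlines. Support for this route comes from one cell type and formulation, so look for yourself for diffuse dot signal that avoids nuclei. A final dose of 10 nM platelet-activating factor in matched channels should expose the junctional protein deposits.

Second, convert each capture slope using P = (dI/dt)(V/A)/I₀. Here I and I₀ represent captured and luminal amounts in the same segment, and V/A is channel volume over wall area.

Third, favor the medium with lower baseline protein permeabilities and stronger exclusion of the large protein. Two probes give only a rough pore estimate.

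Report the dots separately as apparent values, pending a biotin-free control. If they differ between media, stain with lectin, because glycocalyx loss may raise dot flux without loosening junctions.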